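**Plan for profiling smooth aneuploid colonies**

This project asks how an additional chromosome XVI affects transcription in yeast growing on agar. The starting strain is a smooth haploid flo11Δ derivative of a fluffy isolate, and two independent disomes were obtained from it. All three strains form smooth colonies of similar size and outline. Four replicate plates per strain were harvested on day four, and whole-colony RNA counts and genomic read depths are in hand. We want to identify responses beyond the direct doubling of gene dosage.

Compare each disome directly with the starting strain, using a standard differential expression analysis. No additional morphology control is needed.

Such a control matters when a fluffy parent gives rise to a smooth variant and changes are to be attributed to that transition. In that setting, flo11Δ can exaggerate the role of shape, because losing Flo11 alters many genes, including its own regulators. A smooth mutant that keeps FLO11 expression, such as cis3Δ, then gives a better estimate. Here the reference and both disomes already lack FLO11 and have matching colonies. Neither Flo11 loss nor loss of fluffiness distinguishes the groups.

The analysis will proceed as follows.

1. Confirm from genomic read depth that each disome has two copies of chromosome XVI and no other copy number changes.
2. Check library quality, sample identity and agreement among replicates. Remove genes with too few reads to analyze, and treat each plate as one biological replicate.
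3. Calculate normalization factors from genes outside chromosome XVI, so that its extra transcripts do not make the remaining genome look repressed.
4. Fit a count model with strain as a factor, adding batch if applicable. Estimate log2 fold changes for each disome against the starting strain.
5. Subtract one from the log2 fold changes of chromosome XVI genes. Test those genes against the expected doubling and all others against no change, controlling the false discovery rate at 5%.
6. Plot the two disomes' adjusted fold changes against each other. Prioritize genes that agree in direction and size, and flag responses confined to one isolate as possible effects of secondary mutations.

We will report reproducible changes as responses to the extra chromosome in this flo11Δ background under these growth conditions. They may differ in the original fluffy isolate, and averaging across whole colonies may conceal responses limited to small regions.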